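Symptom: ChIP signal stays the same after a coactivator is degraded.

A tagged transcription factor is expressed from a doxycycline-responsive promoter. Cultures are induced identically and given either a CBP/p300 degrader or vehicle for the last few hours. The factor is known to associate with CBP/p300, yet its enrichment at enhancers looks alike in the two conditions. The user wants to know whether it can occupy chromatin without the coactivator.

The usual first response is to confirm degradation, add replicates and normalise to a spike-in. These checks are worthwhile, but all can pass while the treated cells contain extra tagged factor. Short CBP/p300 depletion can increase transgene output. Because subsaturating signal roughly follows the amount of protein times its binding per molecule, a quarter more protein would cancel a one-fifth drop in binding. The increase has been seen in only one cell line, and concealment has not been shown directly, so test for it as follows.

1. Quantify the tagged factor in nuclear extracts from each condition by immunoblot, within the linear range. Use precisely the ChIP timing, as the effect may vary with induction length.
2. If amounts are unequal, set the inducer separately for each condition. This is the essential fix. Test several doxycycline concentrations with the degrader and select the one that reproduces the vehicle level, preferably close to the natural level. Do not borrow a dose from another line or divide ChIP signal by band intensity, which fails when binding is cooperative or saturable. Equal amounts need no adjustment.
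3. Repeat ChIP with the selected concentrations, verifying abundance and depletion on cells from that harvest.
4. Assess signal at regions rich in CBP/p300 before induction, and assess cofactor-poor regions separately. Peak totals can mislead, because a factor that loses its preferred sites may spread widely.
5. Seek agreement from a catalytic inhibitor or an interaction-deficient mutant, measuring protein again. A mutant line needs its own titration and may require a very different dose.

Persistent occupancy with equal protein and proven depletion means the coactivator is largely unnecessary for maintaining binding during the treatment. If protein rose, flat signal remains compatible with dependence and the experiment must be repeated. If protein was never measured, report only that signal was unchanged at equal inducer doses.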